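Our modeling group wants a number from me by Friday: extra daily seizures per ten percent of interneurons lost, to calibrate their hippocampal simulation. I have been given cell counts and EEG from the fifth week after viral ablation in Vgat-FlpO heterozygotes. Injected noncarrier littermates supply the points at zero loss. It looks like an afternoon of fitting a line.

Operated Vgat-FlpO carriers can seize with their interneurons intact, sometimes at rates resembling those long after ablation. Anchoring my line on noncarriers could therefore create a slope from genotype alone, however accurate the cell counts are.

I need pre-ablation EEG and identically operated carriers randomized to no ablation, especially since this background may differ between colonies. Then I can take each ablated mouse's frequency change, subtract the mean control change, and relate the remainder to cell loss. Without those recordings, I will tell the modelers that these data cannot supply their number.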